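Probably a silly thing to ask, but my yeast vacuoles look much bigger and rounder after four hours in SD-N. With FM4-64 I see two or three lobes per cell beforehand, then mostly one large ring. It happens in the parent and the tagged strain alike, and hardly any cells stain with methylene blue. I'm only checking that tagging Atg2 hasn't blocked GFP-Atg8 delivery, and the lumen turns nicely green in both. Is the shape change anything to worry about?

No, that is the normal response to nitrogen starvation. Growing cells often have a few vacuolar lobes, which fuse into one large, round vacuole when TORC1 activity falls. Incoming autophagosomes add membrane and contents too. Your parent does the same, and the methylene blue result gives no reason to suspect dying cells.

The green lumen answers your main question: tagged Atg2 supports GFP-Atg8 delivery. With a real block, the lumen would stay largely dark and GFP-Atg8 would remain in the cytosol and a bright dot beside the vacuole.

Imaging at four hours can miss a partial defect, because GFP is stable in the vacuole and keeps accumulating. If you later want to call the tag fully functional, blot for GFP at 0, 1, 2 and 4 hours and compare free GFP as a fraction of total GFP signal between strains. For checking that delivery isn't blocked, you have what you need and can carry on.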